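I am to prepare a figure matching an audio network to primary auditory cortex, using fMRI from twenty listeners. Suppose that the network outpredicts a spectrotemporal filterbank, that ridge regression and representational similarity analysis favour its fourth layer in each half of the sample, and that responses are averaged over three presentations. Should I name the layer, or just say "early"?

A precise label backed by replication makes me pause, because repeats say nothing about a choice that they all share. For that to mislead me, though, the label must rest on one way of scoring. Regression can discount features that the brain lacks, whereas similarity analysis penalises them, so a layer can win reliably under one and lose under the other.

Here the fourth layer wins under both, in independent listeners. That is the condition under which naming a layer is justified, and "early" would discard supported detail. I'll label it the best-matching layer, plot the two sets of scores side by side with their usual intervals, and finish the figure.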